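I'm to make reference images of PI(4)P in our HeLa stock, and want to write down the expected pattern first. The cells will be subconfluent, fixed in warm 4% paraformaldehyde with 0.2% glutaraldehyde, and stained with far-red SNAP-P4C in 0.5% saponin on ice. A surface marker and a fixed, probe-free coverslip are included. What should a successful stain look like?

Glutaraldehyde autofluorescence comes to mind, but the probe-free coverslip will show me how much to discount. More important is where my picture of success comes from, since I'd be judging one reagent by images made with another. A familiar pattern reflects the detector as well as the specimen, so a fuller view can easily be mistaken for a dirty one.

The pattern I associate with saponin, a bright outline with little Golgi, is an antibody pattern. Antibodies need digitonin to show the Golgi well. With that as my standard, I'd call internal staining background, and might dilute the probe until real signal disappeared.

Recombinant P4C doesn't share that restriction, though the explanation is unknown. In this one preparation I should see the plasma membrane, a Golgi cluster and endosomal puncta within the same cell. I'll keep the probe at 500 nM in 5% BSA for 45–60 minutes, wash cold and post-fix, with no digitonin companion. I'll add Golgi and endosome markers beside the surface one, and call the stain successful when the probe coincides with all three.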